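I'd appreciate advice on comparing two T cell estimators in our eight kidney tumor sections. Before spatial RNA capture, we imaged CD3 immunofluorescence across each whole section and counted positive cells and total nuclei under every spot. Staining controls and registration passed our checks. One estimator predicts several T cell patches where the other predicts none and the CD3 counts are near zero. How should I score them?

Most people would start by comparing each estimate with the CD3-positive fraction at the same spot, and that is the right analysis here.

Unexpected patches need a blinded second look when the reference consists of hand-drawn regions, because an annotator can pass over a whole infiltrate and leave it labeled negative. Your stain measured every spot independently of the RNA. The low counts in those patches are evidence that few T cells are present, so you can proceed directly to scoring.

1. Divide CD3-positive cells by total nuclei at each spot, leaving out spots without nuclei for both estimators.
2. Within each section, calculate Spearman correlation with that fraction. Add mean absolute error if both tools estimate cell proportions.
3. If you also want detection scores, fix a positive CD3 fraction in advance and calculate AUROC and average precision.
4. Compare the estimators through paired differences per tumor, since neighboring spots are not independent replicates.

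Keep the extra patches in the analysis and let them count against the estimator that predicted them.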